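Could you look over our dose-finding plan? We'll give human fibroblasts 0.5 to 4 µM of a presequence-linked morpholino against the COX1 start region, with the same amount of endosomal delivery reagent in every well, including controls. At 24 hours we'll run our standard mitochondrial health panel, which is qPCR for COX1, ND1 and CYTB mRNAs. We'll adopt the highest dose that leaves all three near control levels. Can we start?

People usually blame the delivery reagent for trouble in a titration, but yours is constant and can't by itself create a dose trend.

What catches my eye is that one of your health markers is the very molecule you're interfering with. A message barred from translation doesn't necessarily remain at its old level, so an intended effect can register as damage.

For you, that marker is COX1 mRNA. Morpholinos don't cleave, yet one that blocks COX1 can cause a fast, deep fall in this transcript in human cells. Your rule could reject every effective dose and select one that does nothing. The block itself is the proposed cause, though other labs variously see this RNA fall, rise or hold with ribosome inhibitors, for unknown reasons. You'll need to see what your fibroblasts do.

Keep measuring COX1, but remove it from the pass criteria. Judge tolerance by viability, mitochondrial DNA copy number and the untargeted transcripts, staying within 48 hours because those can dip slightly by 72. Judge efficacy by labeling new mitochondrial proteins under emetine. Then choose the lowest dose that strongly and selectively suppresses COX1 synthesis, and don't count an isolated fall in COX1 mRNA against it.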